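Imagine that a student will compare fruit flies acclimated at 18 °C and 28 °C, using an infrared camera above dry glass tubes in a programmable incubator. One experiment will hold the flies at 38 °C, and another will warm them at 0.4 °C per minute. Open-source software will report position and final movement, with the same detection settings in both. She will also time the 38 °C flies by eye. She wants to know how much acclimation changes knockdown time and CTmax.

**1. What would she get wrong by quickly applying her 38 °C comparison to CTmax?**

She could mistake both the size and the direction of the error. In adult male houseflies in submerged vials, software finds the last movement earlier than a person under constant heat, but gives a higher CTmax on ramps with the same threshold. The causes are unknown, and it isn't established that fruit flies, dry tubes or her software follow suit. Still, her 38 °C comparison describes only that experiment. Temperature error equals warming rate times timing error, so an endpoint five minutes late would overstate her CTmax by 2 °C. Adding time to it would make matters worse.

**2. What should she do with the recordings?**

She should first remove noise, for example by summing activity over 15-second intervals, subtracting the greatest signal from motionless flies, and raising negative values to zero.

The essential step comes next. She must also score some ramp videos by eye, so that both acclimation groups have paired scores in both experiments. For each experiment, she calculates automated minus manual values and tests for a method effect and a method-by-acclimation interaction.

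She should then plot ramp movement against temperature and examine the video wherever the endpoint lags far behind the collapse in activity.

Finally, she should note each fly's last crossing of the tube's midline on the ramp, and report how many never cross. In houseflies and black soldier flies this detects acclimation effects that last movement misses, although the evidence is modest. Crossing needs its own manual comparison, with person and program following the same point on the body.

**3. Which values should she report?**

Until the ramp is checked, she should consider automated last-movement CTmax more likely high than low. Afterwards, she decides for each experiment separately. Matching scores justify the automated values. A gap common to both groups should be reported, with comparisons kept inside that experiment. A gap that differs between groups distorts the acclimation effect itself, so in that case she should score all of that experiment's flies by eye.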